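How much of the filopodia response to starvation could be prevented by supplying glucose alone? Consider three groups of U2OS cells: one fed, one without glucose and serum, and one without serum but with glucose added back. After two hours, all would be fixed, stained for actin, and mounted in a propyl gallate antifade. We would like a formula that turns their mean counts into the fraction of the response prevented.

A hurried calculation that subtracted an allowance for propyl gallate would distort this fraction. The compound does raise filopodia counts when living U2OS cells receive 20 µM during starvation, so the H₂O₂ dependence of that response is tested with catalase. Here it arrives in the mountant, after fixation has ended all growth and retraction. Each count therefore reflects only the medium the cell experienced while alive.

Let F, S and G be the mean counts for fed, starved and glucose add-back cells. Removing serum and changing to the assay medium shifts the baseline by an amount a, giving G = F + a. Removing glucose as well contributes a further amount b, giving S = F + a + b. Neither expression needs a mountant term.

The whole response is S − F = a + b, and the portion prevented by glucose is S − G = b. It follows that

fraction prevented = (S − G)/(S − F).

Mount the slides as planned, calculate this ratio from the unadjusted counts in each independent experiment, and report its mean and spread.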